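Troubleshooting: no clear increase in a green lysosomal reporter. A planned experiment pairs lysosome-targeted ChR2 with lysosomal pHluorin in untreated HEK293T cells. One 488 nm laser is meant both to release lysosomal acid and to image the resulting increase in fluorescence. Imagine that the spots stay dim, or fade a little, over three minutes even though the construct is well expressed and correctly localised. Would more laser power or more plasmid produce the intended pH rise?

Each frame is made by exciting pHluorin, which is dim in acid and bright nearer neutrality. The same 488 nm light opens ChR2, so stimulation begins with the very first image. In HEK293T cells, that stimulation makes lysosomes more acidic over roughly one to three minutes, although ChR2 is a proton-conducting channel. An already dim reporter then has no reason to brighten. More light or plasmid is the wrong fix, because the opsin is moving pH away from your goal.

Rebuild the experiment in this order.

1. Keep the pHluorin, remove ChR2 and transfect lysosomal NpHR3.0 carrying an mCherry tag. Activating this chloride pump raises luminal pH while V-ATPase continues to work.
2. Set up a parallel dish in which the targeted tag replaces the pump.
3. Select cells with comparable reporter expression and collect starting images at 488 nm.
4. Turn on 594 nm stimulation and follow the green signal for three minutes, keeping power, exposure and frame interval the same for both dishes.
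5. Normalise each background-corrected trace to its starting value. A gradual gain over the tag-only trace confirms the rise. Obtain this confirmation before interpreting any downstream response.

Adding bafilomycin A1 is a poor way to rescue the original design. Pretreatment at 1 µM does abolish the ChR2 acidification, which depends on V-ATPase, and pH then climbs during illumination. However, the climb may simply be the drug continuing to act, so it cannot be assigned to leakage through the channel. Any bafilomycin experiment needs drug-treated tag-only cells as well.

To verify that the original ChR2 construct is functional, use pHrodo Red dextran instead of pHluorin: 10 µg/ml for six hours at 37°C, then a one-hour chase. Blue light should brighten it relative to tag-only cells as pH drops. Reserve that construct for acidification, and move this experiment to NpHR3.0.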